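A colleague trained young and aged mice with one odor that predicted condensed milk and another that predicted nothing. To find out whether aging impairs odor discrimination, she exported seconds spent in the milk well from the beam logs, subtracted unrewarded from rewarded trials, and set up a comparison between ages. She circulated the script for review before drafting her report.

Review: Duration alone could mistake changed habits for impairment, because some mice express learning through quicker or more frequent visits. Report duration, entries and reversed latency (cue length minus latency, zero without a visit). Standardize these within each mouse across all trials together, fit that mouse's own principal component analysis, and compare ages on the odor difference in first component scores, signed toward approach. An age difference confined to raw measures suggests response style, whereas one that persists better supports impairment. Validation is limited, so compare each mouse's scores with its raw curves.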